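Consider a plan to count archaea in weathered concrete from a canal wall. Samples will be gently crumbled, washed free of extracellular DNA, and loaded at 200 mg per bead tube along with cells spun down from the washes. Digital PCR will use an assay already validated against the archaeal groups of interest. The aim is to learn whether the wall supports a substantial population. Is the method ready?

Primer mismatch is the familiar objection in archaeal work, but the validated assay answers it.

The untested part is breaking cells open amid the mineral that housed them. This is done so that nothing attached is missed. Yet an extraction yields only what leaves the tube, and accompanying particles can reduce that amount. They may adsorb what is liberated or absorb blows meant for the cells, although the explanation remains open.

Concrete fragments could thus contribute a few attached archaea while costing DNA from many more. Counts would err low, and an inhabited wall might be declared nearly empty. This is an extrapolation from bacteria in sediment, where results already differ from one laboratory to another.

The method needs a pilot, because a normal load of matrix can lose more intracellular DNA than it adds. Separating cells first can help with sediment, while returning the solids can help with soil and compost. Only measurement will place concrete.

Add about 10^7 intact cells of a distinguishable archaeon to replicate portions and wait 15 minutes. Wash three times, removing fragments at 500×g for 10 minutes, and pellet the pooled washes at 10,000×g for 30 minutes. Extract pellet, fragments and both together in the same buffers. Count the spike and native archaeal genes, checking inhibition by dilution. If the combined tube yields less than the pellet alone, lyse the pellet by itself and extract the fragments separately.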